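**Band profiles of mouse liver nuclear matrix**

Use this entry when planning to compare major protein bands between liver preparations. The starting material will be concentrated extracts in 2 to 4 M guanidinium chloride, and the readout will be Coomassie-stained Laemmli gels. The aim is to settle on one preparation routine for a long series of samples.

Routine precipitation may be unnecessary. Abundant fly nuclear matrix extracts run usably without it, although guanidinium and dodecyl sulfate form an aggregate. For liver, check recovery first.

1. Take a similar, guanidinium-free protein mixture. Prepare your usual load untreated, in 3 M guanidinium chloride, and ethanol-precipitated from 3 M. Include an untreated half load to show which bands reveal losses.
2. Add 25 μl of 5× Laemmli buffer per 100 μl and boil. Load well-separated lanes, because uneven salt can distort them.
3. Run at 80 V until the aggregate forms and the dye enters the stacking gel. Switch off, flush the wells to clear it, replace the gel compartment's buffer, and finish.
4. Stain with Coomassie. Judge only bands visibly weaker at half load, since others could conceal loss.
5. If the direct lane matches the full untreated lane, little is lost, so adopt direct loading with all extracts adjusted to 3 M. If it is faint, distorted or missing bands, adopt whichever treatment matches better.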